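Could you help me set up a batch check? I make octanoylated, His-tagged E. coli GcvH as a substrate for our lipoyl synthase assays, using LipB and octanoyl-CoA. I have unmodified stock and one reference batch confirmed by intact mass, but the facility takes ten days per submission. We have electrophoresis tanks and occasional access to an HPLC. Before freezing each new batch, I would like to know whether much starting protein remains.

Use 12% SDS-PAGE, where your finished substrate migrates visibly ahead of the starting protein. A gain of 126 Da sounds too small to resolve, but that argument assumes mobility follows mass, which is unreliable for small, acidic GcvH. Expect a less distinct pair on a 12% native gel.

1. Withdraw an aliquot at two hours and mix it straight into SDS loading buffer, to 1× final. It can wait at −20 °C.
2. Mix your unmodified stock with the reference batch, and adjust loading and run time until that mixture gives two clean bands.
3. Run each batch beside the mixture, the unmodified stock and a no-enzyme control. The lower GcvH band is product, and the upper one is leftover starting material. Trust these controls over the ladder.
4. Estimate conversion from the intensities as lower / (upper + lower), leaving out LipB.

The readout is established only qualitatively, so calibrate with known mixtures before setting a pass threshold. Save your HPLC time for borderline batches, using separate aliquots quenched in 0.1% trifluoroacetic acid.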